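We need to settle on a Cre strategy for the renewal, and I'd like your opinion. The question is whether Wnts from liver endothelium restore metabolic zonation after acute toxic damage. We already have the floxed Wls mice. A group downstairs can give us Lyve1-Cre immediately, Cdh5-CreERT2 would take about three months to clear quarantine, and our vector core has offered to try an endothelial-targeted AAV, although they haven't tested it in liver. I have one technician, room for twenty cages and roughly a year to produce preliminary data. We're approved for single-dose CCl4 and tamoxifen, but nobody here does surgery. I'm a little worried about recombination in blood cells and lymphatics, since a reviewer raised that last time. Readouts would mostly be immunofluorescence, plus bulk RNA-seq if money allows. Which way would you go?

I'd wait for Cdh5-CreERT2, because it lets you delete after injury. Deleting Wls with Lyve1-Cre disrupts zonation beforehand and lowers the Cyp2e1 needed to activate CCl4. Although a few layers still stain, a single dose can cause no detectable injury, leaving you no repair to study. Giving tamoxifen a couple of weeks before CCl4 has the same problem. Lyve1-Cre also recombines in blood cells and lymphatics. The untested AAV is too risky, since liver endothelium is hard to transduce.

1. Start the import now and expand your Wls mice during quarantine. Two crosses put the first cohorts around month nine, so ask whether the donor has the line on floxed Wls already.
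2. Pilot recombination in first-cross offspring carrying a reporter, checking central veins, sinusoids, blood and Kupffer cells. Adult induction largely spares blood cells but does hit lymphatics, so acknowledge that and map it with Prox1.
3. Give CCl4, typically 0.5 to 1 mL/kg in oil, then tamoxifen at 75 mg/kg daily for five days, starting at 24 hours. Confirm equal injury by ALT before induction and on day 2.
4. Harvest about five mice per group at days 7 and 21, including tamoxifen-treated Cre-negative littermates. Add uninjured mice of both genotypes at day 21 to show how much reflects ordinary maintenance. Staggered cohorts should fit twenty cages.

Stain for glutamine synthetase, Cyp2e1 and E-cadherin, and freeze tissue for RNA-seq later. If breeding slips, Wnt2 and Wnt9b in situ hybridization across wild-type recovery would still give you useful preliminary data.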